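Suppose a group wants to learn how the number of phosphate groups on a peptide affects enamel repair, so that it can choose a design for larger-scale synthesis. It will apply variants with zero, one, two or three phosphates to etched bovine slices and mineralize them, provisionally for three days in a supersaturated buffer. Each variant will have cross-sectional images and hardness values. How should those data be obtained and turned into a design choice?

Begin with what a hardness value represents. Etching softens the surface, and incubation then deposits mineral whose structure depends on both coating and medium. A comparison of variants is informative only if the medium lets their differences appear.

That condition can fail. Two related modified peptides guide ordered growth on bovine enamel in artificial saliva, but after three days in buffer, coated and uncoated surfaces are both disordered. If these variants behave similarly, the group could wrongly conclude that phosphate number is irrelevant. Spontaneous precipitation is one possible cause and a lack of magnesium or polymers is another, so dilution cannot be assumed to help. The procedure therefore starts from the medium known to support repair.

1. Treat etched slices with each preassembled variant at 25 µM for 12 hours. The phosphate-free variant serves as the unmodified control. Add uncoated slices and, if possible, an established coating.
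2. Incubate them together in commercial artificial saliva at 37 °C for six days, with daily replacement. Gladness is known to work, whereas other formulations need verifying.
3. Use nanoindentation to measure sound hardness S, etched-only hardness E and treated hardness T. Etching removes S − E and treatment returns T − E, so the recovered fraction is R = (T − E)/(S − E).
4. Calculate R for several slices per variant. Effective coatings recover most of the loss and controls almost none, but scatter is wide, so small differences should not set the ranking.
5. Check cross-sections by scanning electron microscopy for compact, aligned mineral. Diffraction peaks alone are insufficient, as etched enamel and disordered deposits also contain hydroxyapatite.
6. Plot R against phosphate number. If every variant fails, consult the established coating before blaming the designs.

The resulting ranking applies to these laboratory conditions. Scale up the variant that combines an ordered layer with the most convincing recovery over controls.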